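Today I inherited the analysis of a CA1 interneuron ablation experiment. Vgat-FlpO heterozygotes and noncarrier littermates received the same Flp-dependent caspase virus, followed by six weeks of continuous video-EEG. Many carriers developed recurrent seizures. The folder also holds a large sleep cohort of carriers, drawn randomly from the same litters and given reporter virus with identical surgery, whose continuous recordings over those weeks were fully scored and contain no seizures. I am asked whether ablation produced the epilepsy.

Before comparing genotypes, I should consider whether these carriers would have seized without losing any cells. That can happen in Vgat-FlpO mice after injection and implantation, and where it does, a comparison with noncarriers overstates the effect of ablation. Looking healthy in the cage would not reassure me.

The sleep cohort answers the question, though. Those animals share the allele, the litters and the operation, and they stayed free of seizures throughout the same period. Even at one seizure every ten days, a single mouse would have only about a 1.5% chance of an empty 42-day record, from exp(−4.2). Clustering raises that chance, but it would hardly hide a meaningful background across a large cohort.

I will go ahead with the planned analysis. I will calculate daily seizure frequency for each mouse, compare carriers with noncarriers week by week, and confirm the cell loss in sections. A clear, lasting excess will support the conclusion that ablation produced epilepsy here, and I will include the sleep recordings in the report.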